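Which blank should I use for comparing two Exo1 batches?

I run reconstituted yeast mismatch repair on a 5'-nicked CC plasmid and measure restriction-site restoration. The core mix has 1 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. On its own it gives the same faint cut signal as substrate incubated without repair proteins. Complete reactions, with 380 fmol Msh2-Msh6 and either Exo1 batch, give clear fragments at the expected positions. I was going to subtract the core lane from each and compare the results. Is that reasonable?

Go ahead and subtract the core lane. Calculate the cut fraction in each complete reaction, remove the core value, and compare the batches at equal Exo1 doses, with replicates, in a range where yield still responds to dose.

That blank becomes misleading when Pol delta is abundant enough to restore the site by itself through strand displacement. The core lane then contains real synthesis product, recognizable by one slow, flap-bearing fragment. A slight excess of Msh2-Msh6 over PCNA nearly abolishes that product, so the core lane overstates the background in the complete reaction. In that setting you would compare against Msh2-Msh6 without nuclease.

Your protein ratio is in that range, but your core lane is no stronger than substrate alone. At your polymerase dose there is no detectable displacement to suppress. The faint signal comes with the substrate and digest, and it should contribute equally to every lane. Subtracting it is sound, and you do not need a PCNA titration to compare these batches.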